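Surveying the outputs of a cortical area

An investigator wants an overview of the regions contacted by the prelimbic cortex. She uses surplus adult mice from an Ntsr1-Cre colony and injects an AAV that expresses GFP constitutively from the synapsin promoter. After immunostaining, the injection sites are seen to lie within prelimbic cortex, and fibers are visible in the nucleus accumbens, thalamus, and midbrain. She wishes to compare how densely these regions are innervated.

The mouse line matters when reporter expression requires Cre. In that case, prefrontal Ntsr1-Cre labeling may favor layer 5a and accumbens or layer 6 and thalamus, and conflicting results between laboratories make a local check necessary. This virus expresses GFP regardless of Cre, so the genotype does not select the cells. The usual analysis is correct. Divide traced axon length by imaged volume in each target, compare the densities as ratios within each animal, and report them as outputs of the injected area as a whole.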